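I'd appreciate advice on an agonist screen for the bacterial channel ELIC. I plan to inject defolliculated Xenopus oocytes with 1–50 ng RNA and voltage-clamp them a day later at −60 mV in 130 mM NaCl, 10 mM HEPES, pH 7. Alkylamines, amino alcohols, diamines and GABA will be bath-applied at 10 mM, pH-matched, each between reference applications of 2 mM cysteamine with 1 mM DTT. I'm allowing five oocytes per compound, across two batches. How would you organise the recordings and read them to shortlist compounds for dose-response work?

Shortlist compounds that give reversible inward currents in both batches, ranked by peak response relative to the mean of the flanking cysteamine responses. Roughly 10% of reference is a sensible cutoff. Choose an RNA dose giving a few microamps, randomise compound order, wash until baseline and sensitivity recover, and repeat trials whose references differ by more than about 20%.

Millimolar amines can evoke native oocyte currents, but these are typically tens of nanoamps, against microamps from well-expressed ELIC, so they are unlikely to reorder convincing hits. Applying the hits to uninjected oocytes during follow-up will cover borderline cases. Responses at 10 mM combine potency, efficacy and any block, which the dose-response curves will help separate.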